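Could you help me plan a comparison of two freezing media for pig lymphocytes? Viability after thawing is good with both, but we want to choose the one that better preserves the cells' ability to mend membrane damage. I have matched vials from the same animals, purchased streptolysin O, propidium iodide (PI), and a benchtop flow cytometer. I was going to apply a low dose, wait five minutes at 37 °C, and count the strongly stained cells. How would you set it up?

I would count every cell that stains above the unwounded level, and look much earlier, at several doses. Lymphocytes that only partly reseal may form a slightly brighter dim peak or a group between the peaks, and you would miss both by counting strong staining alone. Your gentle dose and long wait could also let sluggish cells draw level.

1. Thaw and rest both sets identically. For each medium, include tubes without toxin and a parallel dose series without calcium.
2. Let the toxin bind on ice for five minutes. Try 50, 100, 200 and 300 ng/ml, then adjust for your lot and cells.
3. Give the repair tubes one to two minutes at 37 °C with calcium, timing them identically, and chill them promptly. Run extra tubes for five minutes to learn whether any failure persists.
4. Stain the chilled cells with PI for five minutes. If it is present during injury, it will enter cells that subsequently close.
5. Set your cutoff at the 99th percentile of the toxin-free negative peak, leaving out cells already dead from thawing. Check this baseline for both media, and do not move the cutoff as the dose rises. Take most care here, because this decides whether partial repair is visible.
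6. Calculate the percentage incompletely resealed at each dose as 100 × (P − P₀)/(100 − P₀), where P₀ is the percentage beyond the cutoff without toxin and P is the percentage with it.
7. Superimpose the histograms and track the dim median. Tally intermediate cells apart from those as bright as the calcium-free peak.

Judge the media at doses where the better preparation still mostly recovers but has started to falter. Make sure that calcium-free permeabilization is comparable, ideally also below saturation, since freezing could change how easily cells are wounded.

This advice comes from limited work in fibroblasts, and other groups' findings are inconsistent. Before choosing a medium, check the result by imaging lymphocytes attached to coated coverslips.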